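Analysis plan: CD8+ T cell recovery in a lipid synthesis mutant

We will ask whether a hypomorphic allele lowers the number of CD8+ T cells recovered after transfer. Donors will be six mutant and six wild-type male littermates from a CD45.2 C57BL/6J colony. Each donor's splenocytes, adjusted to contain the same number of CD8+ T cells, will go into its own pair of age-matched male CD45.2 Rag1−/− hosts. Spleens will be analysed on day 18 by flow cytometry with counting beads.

**Outcome.** We will calculate live CD3+ CD8+ cells per spleen. Rag1−/− mice make no mature T cells, so these are donor cells.

**Reference group.** Wild-type littermate recipients will serve directly as the reference. An additional baseline is needed when CD8+ cells compete across CD45 markers, because wild-type C57BL/6J splenocytes mixed equally in CD45.2 Rag1−/− hosts yield severalfold more CD45.1 than CD45.2 CD8+ cells in the spleen by day 18. Here, all donors are CD45.2 littermates and each host receives one donor's cells. The groups differ in neither marker nor source strain, so that imbalance cannot enter, whatever its explanation.

**Calculation.** Hosts will be assigned at random and gated blind. We will take log2 of each count, average the two hosts for each donor, and compare the six mutant values with the six wild-type values by Welch's t test. Raising 2 to the mean difference gives the fold change.

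**Reporting.** The estimate describes recovery without a wild-type competitor. We will report it unadjusted, with its 95% confidence interval, as the effect of genotype.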